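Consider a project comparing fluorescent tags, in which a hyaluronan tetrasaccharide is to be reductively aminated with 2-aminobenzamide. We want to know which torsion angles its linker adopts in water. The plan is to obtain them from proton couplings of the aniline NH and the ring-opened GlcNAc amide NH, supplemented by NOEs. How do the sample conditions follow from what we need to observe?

A three-bond coupling reports on a dihedral angle θ through the Karplus relation, J = A cos²θ + B cos θ + C. We observe J as a splitting of several hertz.

An NH proton also exchanges with water. Exchange at a rate k adds about k/π hertz to the linewidth, so a rate of 30 per second adds nearly 10 Hz and obscures a typical splitting. We therefore need k/π to be well below J at both sites at once.

Each site has its own rate, with contributions from acid, base and water, and often from buffer. Warming raises it, which argues for a cold, unbuffered sample. Hydroxide is about 2,500 times more abundant at pH 9.4 than at pH 6, so generic amide rates would also argue for staying near 6.

That last inference fails for the tetrasaccharide labeled with 2-aminobenzoic acid. At 5 °C, its best pH for restraints involving both protons is 9.4. The cause is unresolved, and we cannot deduce that the benzamide will follow suit. We can, however, use that value as our first choice and test it:

1. Record a 1D spectrum of 1 mM compound in 95% H2O/5% D2O at pH 9.4 and 5 °C. Avoid presaturation, since exchange carries saturation from water into the NH signals.

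2. Compare it with spectra at pH 6, 8 and 10. Read J at 9.4 if both signals are well split there, and otherwise wherever the pair is best resolved.

3. Obtain distances separately, because resolved splittings don't ensure NH NOEs. Begin with 3 mM compound in 100% D2O at pH 6.0 and 5 °C, mixing for 700 ms.

4. Joint fitting assumes one structure in both tubes, so compare their nonexchangeable shifts.

5. If those agree, combine the restraints. Since couplings and NOEs are averages over motion, fit the linker as an ensemble of several conformers.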